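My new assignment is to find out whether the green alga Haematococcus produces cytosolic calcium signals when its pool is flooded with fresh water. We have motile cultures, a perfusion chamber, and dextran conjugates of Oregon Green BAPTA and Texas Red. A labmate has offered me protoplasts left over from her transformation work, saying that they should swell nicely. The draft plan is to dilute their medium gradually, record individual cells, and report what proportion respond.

An alga's calcium response cannot be predicted from how freely it ought to swell. In Chlamydomonas, walled cells commonly spike under hypo-osmotic shock, while wall-deficient cells can stay silent despite responding readily to salt. The evidence is thin and the cause unproven, so I must test this in Haematococcus. Still, protoplasts alone could give me a misleading negative.

I will make intact cells my main preparation and run protoplasts alongside them. After loading and recovery, I will record at 3-5 frames per second and move the intact cells abruptly from buffer to deionized water with 50 µM CaCl₂. Gentle dilution might never trigger anything. Protoplasts may burst under that treatment, so I must check their integrity.

For each green/red trace, I will smooth lightly, fit a baseline by asymmetric least squares, and provisionally count ratios above 1.03 times baseline for two or more consecutive frames. Chlamydomonas spikes are only around 6% with these dyes, so a 10% cutoff is risky. Unstimulated Haematococcus traces will tell me whether 3% clears the noise in this species.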